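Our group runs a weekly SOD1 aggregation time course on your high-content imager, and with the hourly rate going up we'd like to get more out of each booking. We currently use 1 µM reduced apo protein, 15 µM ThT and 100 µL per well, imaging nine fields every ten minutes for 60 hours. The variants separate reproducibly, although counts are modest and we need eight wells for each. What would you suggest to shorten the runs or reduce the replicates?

I'd start by imaging more of each well, less often. Your assay already separates the variants, and ten-minute sampling is probably much finer than a 60-hour reaction needs. Taking 27 fields every 30 minutes gives the same number of images with about three times the counts per well, and less light on each field. If counting noise dominates, that could bring you down to three or four wells per variant.

You can check this in your existing data for free. Reanalyse a run using every third frame, then using three, six and nine fields. If the scatter between wells is still falling at nine, more fields will help. If it has levelled off, the wells themselves differ, probably through random nucleation. Also truncate the data at 24, 36 and 48 hours, since you may not need the plateau to rank the variants.

To speed up the reaction itself, pilot 1, 3 and 5 µM protein with one fast and one slow variant, keeping the reductant fresh and the chelator unchanged. More protein should raise counts, though the time saved may be modest. Adding 1 to 2% sonicated preformed fibrils, as a fraction of total protein, is more likely to shorten the lag and tighten replicates. However, seeding bypasses initial nucleation, so use it only if differences in growth answer your question. I'd leave the well volume alone, as it is working.

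Try less ThT in the same pilot, since 15 µM can suppress aggregation of a dilute protein and lower the counts. SOD1 may be unaffected, so grow 1 µM protein with 0, 1, 5 and 15 µM dye, then bring all wells to 15 µM for a fair final count. Keep the lowest concentration that your imaging can follow live and that matches the wells grown without dye.

The biggest saving may come from incubating off the imager. If the first 15 or 20 hours are uneventful, keep the sealed plate in an incubator at the same temperature and book only the informative window. If you only need a ranking, a few short reads each day may be enough, although moving the plate adds agitation and must be done consistently.

Before switching, run the new conditions alongside the old once to confirm that the ranking holds, then fill the freed wells with the following week's variants.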